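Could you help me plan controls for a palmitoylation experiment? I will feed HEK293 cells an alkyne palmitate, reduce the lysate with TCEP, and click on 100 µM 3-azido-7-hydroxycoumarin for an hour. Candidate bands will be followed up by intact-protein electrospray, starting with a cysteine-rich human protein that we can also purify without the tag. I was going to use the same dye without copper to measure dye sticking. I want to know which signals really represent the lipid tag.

Change the dye-only control, and test the azide separately. At millimolar concentration, an azidocoumarin modifies a purified, reduced bacterial peroxiredoxin within an hour with neither copper nor alkyne present. Whether that extends to your dye at 100 µM, or to lysate, is unknown, but you could end up calling an azide reaction dye sticking.

1. Measure sticking with an azide-free analogue, such as the corresponding aminocoumarin. Allow for its different brightness when comparing lanes.

2. Reduce your purified, untagged protein and split it. Give one half the azide and the other half vehicle, leaving out copper and alkyne. Use the concentration, buffer and lighting of the real experiment, and incubate for the entire time that protein and dye will be together, including any wait before cleanup.

3. Desalt both halves and record intact masses. Set the deconvolution window to reach well below the parent, for example by 100 Da.

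4. Search for the whole reagent's mass minus 28.01 Da, a calculated gain of about 175.1 Da for your dye. The peroxiredoxin adduct is assigned as having lost N₂, and no adduct retaining the azide appears, so searching only at +203.2 Da could falsely reassure you.

5. Search also at −32.06 Da, the position assigned to sulfur loss. Keep it distinct from dehydroalanine at −34.08 Da.

6. If the azide sample has peaks that the vehicle sample lacks, the reagent is modifying your protein. Blocking free thiols and shielding from light are worth trying, after which you must repeat the comparison. If there are no new peaks, the reaction is negligible for that protein under those conditions.

7. Since one protein cannot speak for a whole lysate, also run lysate from cells given no alkyne palmitate through the full labeling procedure.

Start profiling once the purified-protein comparison is clean, and pursue the bands that depend on the alkyne lipid.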